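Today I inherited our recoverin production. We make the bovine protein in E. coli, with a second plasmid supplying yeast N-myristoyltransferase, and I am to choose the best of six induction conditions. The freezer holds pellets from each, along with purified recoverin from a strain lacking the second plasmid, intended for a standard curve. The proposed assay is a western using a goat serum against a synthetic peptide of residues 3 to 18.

What worries me is that both the immunogen and the calibrator lack myristate, while the product we want carries it. A serum raised that close to the N-terminus can be nearly blind to the acylated form. Leaving Gly2 out of the peptide is no guarantee, and neither is polyclonality or boiling in SDS. If I pick the darkest lane, I could be picking the culture with the most unmodified protein.

Perhaps the fatty acid hides a dominant epitope, but that mechanism is untested, and there is little evidence on how many sera behave this way. I need to characterize ours.

First, I will purify recoverin made with the transferase, to pair with the unmodified stock. I will check both by intact mass, looking for a gain of 210 Da and essentially no unshifted protein in the modified standard. Bacterial expression means I need no cysteine mutants to sort out palmitoylation.

Next, I will blot a dilution series of each, stain for total protein, and probe with the serum. A well-stained band that barely reacts would indicate masking and exclude bad transfer.

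Then, staying in the linear range, I will divide serum signal by stain signal and normalize to the unmodified standard. The fully modified standard gives r, and each sample gives R. For the six cultures, I will need purified samples or, in crude lysates, an antibody against a distant epitope as the reference throughout.

If r is close to one, the planned assay measures total yield. If it is close to zero, I will take total yield from the reference and estimate the unmodified fraction as (R − r)/(1 − r). That assumes signals add linearly, so I will try known mixtures first. The winning condition will be the one with the most myristoylated recoverin, which might have a very faint serum band.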